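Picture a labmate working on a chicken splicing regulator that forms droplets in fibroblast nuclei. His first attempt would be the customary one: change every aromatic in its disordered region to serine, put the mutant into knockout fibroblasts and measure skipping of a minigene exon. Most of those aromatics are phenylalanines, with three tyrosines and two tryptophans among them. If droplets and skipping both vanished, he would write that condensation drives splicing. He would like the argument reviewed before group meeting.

That result would show that the aromatics matter, but it would not show that droplets do. The same residues can serve splicing in another way. In cultured human cells, replacing all the aromatics flanking TDP43's conserved helix severely impairs reporter splicing, at least partly because two tryptophans contribute separately from droplet formation. Replacing only its phenylalanines with serine blocks visible condensation and largely preserves splicing.

Whether the chicken protein divides the work this way is unsettled, so he should test its aromatic types separately. The first thing to try is replacing only the most abundant type, widening the substitutions only if droplets persist. For each mutant, he should score droplets against nuclear fluorescence and compare splicing with wild type at matched expression. He should also run RT-PCR on endogenous targets, since TDP43 mutants that fail on a reporter can retain substantial activity there. A diffuse mutant that still splices would show that bulk condensation is dispensable for those exons.

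My recommendation is to withhold the claim and build the phenylalanine-to-serine mutant next.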